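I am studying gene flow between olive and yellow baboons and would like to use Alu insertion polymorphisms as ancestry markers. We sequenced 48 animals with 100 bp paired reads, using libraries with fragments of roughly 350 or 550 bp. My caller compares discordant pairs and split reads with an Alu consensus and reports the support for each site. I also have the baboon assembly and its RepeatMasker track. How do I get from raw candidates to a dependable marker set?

These candidates arise when one read, or part of one, maps uniquely and its mate or remainder resembles Alu. New insertions produce that pattern, but so do 7SL RNA loci, because Alu derives from 7SL. Existing Alus produce it too, when fragments at the extremes of your size distribution look discordant and suggest an insertion hundreds of bases away. Trimming a small margin around annotated Alus therefore leaves both errors behind.

Begin with two separate masks. For the first, select 7SLRNA annotations, which are classed as srpRNA and are missed by a SINE/Alu query. Add 200 bp to each end and remove all overlapping candidates.

For the second, add one fragment length to each end of every Alu-family annotation. Measure this from the alignments for your two library sizes, taking an upper percentile to be cautious. Use this mask only on calls whose sole evidence is read pairs, and require surviving pair calls to have at least two fragments on each flank. Do not mask unrelated repeat families.

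Keep uniquely anchored split-read calls out of the second filter, since fragment length does not affect them and you would sacrifice many real markers. That exemption is supported for long split reads. Yours are short, so test some calls next to reference Alus by PCR, and apply a narrow mask if false ones keep appearing.

Treat both widths as starting values for baboons. Graph candidate density by distance from each annotation type, with pairs and split reads shown separately. Set each boundary where density reaches background, and tally the known true insertions it costs.

Then run PCR on random calls from each method to estimate false discovery, testing any apparent gene interruptions as their own group. Each method's sensitivity is the share of the other's validated calls that it finds. The combined value, 1 − (1 − s1)(1 − s2), will be optimistic because your methods share reads.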